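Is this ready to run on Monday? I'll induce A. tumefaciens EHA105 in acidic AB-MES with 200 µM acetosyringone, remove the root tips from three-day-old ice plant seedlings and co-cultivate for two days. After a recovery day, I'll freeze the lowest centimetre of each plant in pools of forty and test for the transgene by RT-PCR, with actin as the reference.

Your harvest follows the scalpel, and that needs checking in any delivery experiment. An injury can help a transfer succeed without the injured tissue being the one that makes the product.

Your lowest centimetre will be essentially root. Although tip removal improves the overall rate, ice plant roots give no visible GUS signal with EHA105, possibly because they are less susceptible. You risk a healthy actin band beside an empty transgene lane, which would look like a faulty construct.

Keep the infection as written, but harvest the cotyledons, where most expression occurs. Cut them free of the hypocotyls, blot them and freeze immediately, weighing spare pairs first to check that forty will fit your column. Add no-RT and plasmid controls, and stain a parallel batch of whole seedlings given intron-GUS to confirm the location.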